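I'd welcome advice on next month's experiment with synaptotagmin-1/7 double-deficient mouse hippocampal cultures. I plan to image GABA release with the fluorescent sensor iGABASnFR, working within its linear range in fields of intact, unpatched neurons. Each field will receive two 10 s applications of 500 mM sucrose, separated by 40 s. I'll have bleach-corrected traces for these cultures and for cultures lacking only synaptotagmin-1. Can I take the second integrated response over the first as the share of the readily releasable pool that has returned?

Yes, you can. The situation in which that reading becomes unsafe is a whole-cell recording. In cultured mouse hippocampal neurons missing either or both of these synaptotagmins, the electrical resistance of the connection from pipette to cell climbs about twofold between sucrose applications at your spacing. On electrical grounds, that should reduce the second current and make replenishment look poorer than it is.

Your neurons are unpatched, which settles the matter. The distortion requires current to flow through a recording pipette, and your measurement involves none. Sharing a genotype and a stimulus with those recordings doesn't give you their electrical problem.

Here is the plan. Use the same regions of interest for both applications, and subtract the baseline preceding each response. Integrate the two responses over matching windows, treating the sustained component the same way in each. Divide the second integral by the first for every field, and summarize the values by independent culture. Then compare your two genotypes and present the ratios as the fraction refilled after 40 s.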